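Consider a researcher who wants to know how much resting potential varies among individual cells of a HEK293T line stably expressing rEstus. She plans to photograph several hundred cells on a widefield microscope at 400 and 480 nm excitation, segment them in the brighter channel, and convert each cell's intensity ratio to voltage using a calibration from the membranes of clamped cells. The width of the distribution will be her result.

The detail that matters is that only one channel guides segmentation. Excitation at 400 nm reveals bright internal spots that a 480 nm image largely misses. Including them reduces F480/F400 and makes a cell appear too depolarized. Any variation in their contribution between cells would then pass for variation in voltage. Subtracting an average from untransfected cells cannot remove such differences, even if the spots turn out to be autofluorescence.

A workable alternative is to sample the cell's perimeter. Overlay the trace on both images and keep only well-labeled membrane that is clear of spots. Use this single set of pixels to obtain R = (F480 − background480)/(F400 − background400), remembering that the small denominator is sensitive to background errors.

Apply the same selection to clamped cells on the same microscope, and fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Each cell's voltage follows from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. The researcher should flag cells near the plateaus and build her distribution from these perimeter measurements.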